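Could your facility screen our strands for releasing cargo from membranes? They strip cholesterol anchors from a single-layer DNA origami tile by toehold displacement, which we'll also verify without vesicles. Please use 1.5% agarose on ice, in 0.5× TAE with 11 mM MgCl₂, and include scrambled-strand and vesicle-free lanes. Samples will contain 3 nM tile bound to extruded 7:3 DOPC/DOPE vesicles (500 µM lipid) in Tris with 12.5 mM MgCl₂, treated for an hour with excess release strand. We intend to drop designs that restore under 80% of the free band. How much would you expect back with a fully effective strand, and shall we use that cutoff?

Reading release from a recovered free band assumes that a tile without cholesterol no longer sticks to vesicles. That is a reasonable assumption for short DNA in mostly monovalent salt. Your tile, however, is a broad, highly charged sheet in 12.5 mM magnesium, with no added sodium listed. Divalent ions can bridge DNA to zwitterionic headgroups, and many weak contacts across a flat face can add up to substantial binding, though findings on this vary from lab to lab. At 500 µM lipid and 3 nM tile, there is also ample membrane to hold every tile. A strand could therefore remove all the anchors and still leave much of the cargo with the vesicles.

Electrophoresis might pull loosely adsorbed tiles away, and fluid membranes generally hold DNA less strongly than gel-phase ones, so the loss could be modest. But the running buffer keeps 11 mM magnesium, which preserves the conditions for bridging, and I would not count on separation during the run. Slow displacement worries me less, since an hour with excess strand is normally enough for an accessible toehold, and a toehold hidden by the membrane is a real design failure that the screen should catch.

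Your controls do not reveal the maximum possible recovery. The scrambled lane retains its anchors, so it shows the minimum. The vesicle-free lanes establish that displacement works and that the tile migrates, but they contain no membrane to adsorb it. If adsorption held back even a quarter of the stripped tiles, a perfect strand would score 75 percent and be discarded.

I would expect a fully effective strand to restore about as much as a cholesterol-free tile leaves unbound with these vesicles. That could be well below 80 percent, and I cannot give a reliable number from the recipe, so we should not adopt the cutoff against the vesicle-free band. Let's include cholesterol-free tile with vesicles, treated identically. If its band is clearly above the scrambled background, we will keep designs reaching 80 percent of that background-corrected signal. If it is barely above, we will lower the magnesium in sample and gel, substituting sodium, before ranking designs.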